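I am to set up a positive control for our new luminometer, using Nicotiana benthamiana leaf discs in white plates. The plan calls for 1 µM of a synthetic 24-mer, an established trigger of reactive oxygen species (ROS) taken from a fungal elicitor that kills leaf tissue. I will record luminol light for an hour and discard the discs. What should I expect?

A short, free peptide is standing in for a whole protein, which gives me pause. An excised piece can keep one activity and lose another, probably because it is less stable or holds its shape poorly. With elicitors, a segment may cause no visible death as a peptide yet kill when fused to a carrier protein. If I were mapping death, I could wrongly call such a sequence inactive.

But my measurement ends with the burst. This peptide may well be unable to kill, and that would change nothing, since it is known to trigger ROS in exactly this form. I expect light to rise above the water wells and then subside. I will use the synthetic peptide at 1 µM as planned.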